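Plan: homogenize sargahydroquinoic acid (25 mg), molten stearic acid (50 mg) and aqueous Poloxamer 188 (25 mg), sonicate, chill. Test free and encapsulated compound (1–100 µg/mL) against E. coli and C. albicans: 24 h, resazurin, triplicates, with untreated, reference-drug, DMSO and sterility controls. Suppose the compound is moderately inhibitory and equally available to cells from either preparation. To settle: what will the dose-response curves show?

Your recipe is one quarter compound by mass, so the top dose brings along about 200 µg/mL stearic acid and 100 µg/mL Poloxamer 188. Could those inhibit growth and flatter the encapsulated form? They would need appreciable activity of their own, which is unlikely. Stearic acid is a poorly soluble, long-chain saturated fat, solid at incubation temperature, with little effect on either organism, and Poloxamer at 0.01% is very mild. Empty particles would be a cheap confirmation.

The compound is also a hydroquinone, so it might reduce resazurin directly and make inhibited wells look alive. To hide moderate inhibition, it would have to rival the reduction by a dense surviving culture. I would expect a smaller background, mainly at the highest doses, particularly if the dye goes in after a day of exposure to air. Plain sterility wells won't measure this, so include cell-free wells containing each preparation and subtract their signal, which also accounts for particle haze.

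With equal availability, expect the free and encapsulated curves to roughly overlap for each organism, staying near untreated levels at low doses and falling to partial inhibition towards 100 µg/mL. The half-inhibitory concentrations, if reached, should be similar between preparations, although E. coli and Candida may differ from each other. Express both doses as actual compound, because dosing by total particle mass would shift the encapsulated curve about fourfold to the right. Encapsulation should give no potency gain here.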